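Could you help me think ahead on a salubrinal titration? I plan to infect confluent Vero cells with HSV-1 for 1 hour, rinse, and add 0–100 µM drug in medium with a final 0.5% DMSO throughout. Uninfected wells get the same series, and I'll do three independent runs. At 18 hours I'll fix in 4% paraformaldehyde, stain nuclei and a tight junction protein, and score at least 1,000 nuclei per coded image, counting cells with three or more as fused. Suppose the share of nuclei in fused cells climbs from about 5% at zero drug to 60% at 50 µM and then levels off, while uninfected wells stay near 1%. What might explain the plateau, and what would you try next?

Let's draw the curve, rising from 5% to 60% and then flattening, with the uninfected line along the bottom at 1%. Fusion needs infection and is strongly enhanced by drug, so we want to know what runs out at the top.

First, could DMSO be shaping this? It can perturb membranes, but every well gets 0.5%, including the infected wells that give only 5%. To produce the rise or the plateau, its effect would have to change greatly along a series in which its concentration is constant. It might nudge the baseline, but we can dismiss it as the explanation.

Second, does adding more drug actually deliver more? Salubrinal has limited aqueous solubility, so the dissolved concentration could level off between 50 and 100 µM. That is plausible enough to warrant looking for crystals, although it would only change our interpretation of the ceiling and leave the enhancement intact.

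Then we have the biology. The drug's target may be saturated, or we may have recruited most of the cells able to fuse by 18 hours. Some cells may be uninfected, express too little viral glycoprotein or have rounded up and lost contact. Salubrinal can also reduce viral protein synthesis, which could offset further gains. Our score counts a nucleus the same whether it shares a cell with two others or two hundred, so syncytia could keep merging while the percentage stays flat.

The likeliest reading is a real, dose-dependent enhancement that reaches the fusion capacity of these cultures at that time. Next, we should compare 25, 50 and 100 µM at two multiplicities of infection and at roughly 12, 18 and 24 hours, staining for a viral glycoprotein and recording nuclei per syncytium. If more virus or time lifts the plateau, infection or kinetics was limiting. If it stays put, we should measure dissolved drug and eIF2α phosphorylation to separate limited solubility from a saturated response.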